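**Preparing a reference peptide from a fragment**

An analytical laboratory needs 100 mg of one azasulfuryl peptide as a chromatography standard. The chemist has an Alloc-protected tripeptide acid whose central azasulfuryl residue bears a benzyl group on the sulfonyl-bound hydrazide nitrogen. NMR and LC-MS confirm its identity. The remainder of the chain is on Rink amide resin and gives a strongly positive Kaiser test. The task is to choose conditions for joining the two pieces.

Ordinary coupling is appropriate. Azasulfuryl tripeptide acids risk breaking apart on activation, leaving just their N-terminal residue attached, when the sulfonyl-bound hydrazide nitrogen bears hydrogen. Such fragments need temporary Fmoc protection at that site. Here the benzyl side chain already occupies it, so no additional protection is required.

Shake the resin with the acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours at room temperature. Wash, confirm the product by LC-MS of a cleaved sample, and cap with acetic anhydride. Then remove Alloc and complete the synthesis normally.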